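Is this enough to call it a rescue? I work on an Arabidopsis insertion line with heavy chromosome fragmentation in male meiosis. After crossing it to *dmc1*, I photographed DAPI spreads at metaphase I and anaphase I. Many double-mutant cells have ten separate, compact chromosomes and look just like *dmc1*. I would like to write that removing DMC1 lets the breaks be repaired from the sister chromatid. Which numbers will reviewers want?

A broken chromatid can look whole for as long as it is joined to its sister. Cohesion is the likely reason, although that has not been tested directly, and it persists at centromeres until anaphase II. Both stages you photographed can therefore overstate rescue.

Reviewers need counts from anaphase II to early telophase II. Aim for at least 50 such cells each from wild type, both singles and the double, spread over several plants. Leave metaphase II out of that total, since sisters are still attached. Divide fragmented cells by cells scored for each plant, and record bridges and fragment numbers so that partial improvement remains visible. Tabulate your existing images separately to see how large the gap between divisions is in your line.

Then count seeds per silique. A full rescue should approach the low seed set of *dmc1*.

You can claim restored repair if late fragmentation stays near the *dmc1* level and you show that breaks form. If almost every late cell is fragmented, write that the phenotype is milder but repair remains defective.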